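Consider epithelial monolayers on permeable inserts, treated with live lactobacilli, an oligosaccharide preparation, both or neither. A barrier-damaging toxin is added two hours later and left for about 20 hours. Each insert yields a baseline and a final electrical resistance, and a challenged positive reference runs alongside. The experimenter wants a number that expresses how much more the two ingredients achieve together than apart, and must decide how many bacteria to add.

A hasty test at 10⁷ cfu/mL or more could report no synergy for a pair that works well.

The reason starts with growth. Bacteria multiply overnight toward a ceiling. A small inoculum approaches it with help from oligosaccharides, while a large one arrives unaided, so the sugars' growth advantage disappears. Too few bacteria achieve little, and too many can worsen a challenged barrier. We should therefore allow for an intermediate peak, although growth alone does not guarantee protection.

To locate it, remove differences between inserts with R = final TEER/baseline TEER. Scale between the challenged control and challenged reference:

P = 100 × (R_test − R_toxin)/(R_reference − R_toxin).

Subtract the separate effects at each inoculum n:

S(n) = P_both(n) − P_bacteria(n) − P_oligosaccharides.

Measure S with washed bacteria in tenfold steps from 10³ to 10⁸ cfu/mL, expecting a maximum near 10⁵. That expectation rests on little evidence, so extend the range if the peak falls at an edge, and confirm it independently.

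Neither shortcut can replace S. Toxin-free TEER misses harm that appears only under challenge, and protective cultures can reach pH 5.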